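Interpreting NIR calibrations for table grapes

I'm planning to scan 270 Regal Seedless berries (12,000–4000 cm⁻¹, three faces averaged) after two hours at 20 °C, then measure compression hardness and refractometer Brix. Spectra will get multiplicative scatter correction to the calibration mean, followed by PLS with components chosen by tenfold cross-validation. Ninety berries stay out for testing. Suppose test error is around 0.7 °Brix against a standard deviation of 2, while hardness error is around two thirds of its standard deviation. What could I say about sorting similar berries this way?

You could say that the method sorts similar berries usefully into broad sweetness classes, but gives only a rough screen for hardness.

For sugar, the standard deviation is about 2.9 times the prediction error, corresponding to roughly 88% of variance explained. If errors are approximately normal and unbiased, about 95% of predictions will fall within 1.4 °Brix of the refractometer value. That supports two or three grades, with most mistakes among berries within about 1 °Brix of a boundary.

For hardness, the ratio is only 1.5, or roughly 55% of variance explained. The corresponding 95% range is about 1.3 standard deviations either way, so you could enrich a batch for firm or soft berries and usually tell the extremes apart, but neighbouring grades would often be confused.

PLS can overfit, but your scatter correction reference and component number both come from the calibration set, so the ninety test berries give a fair estimate of performance for similar Regal Seedless fruit scanned on three faces at 20 °C.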